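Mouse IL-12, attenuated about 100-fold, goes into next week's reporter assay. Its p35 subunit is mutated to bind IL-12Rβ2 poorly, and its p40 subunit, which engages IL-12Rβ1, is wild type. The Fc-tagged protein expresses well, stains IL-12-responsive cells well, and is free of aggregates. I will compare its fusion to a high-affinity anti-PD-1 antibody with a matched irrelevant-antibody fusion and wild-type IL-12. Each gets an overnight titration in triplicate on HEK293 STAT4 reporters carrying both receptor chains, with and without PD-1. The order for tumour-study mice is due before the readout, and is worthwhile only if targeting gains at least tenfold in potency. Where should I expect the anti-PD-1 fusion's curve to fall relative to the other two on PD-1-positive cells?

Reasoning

IL-12 signals in two steps, with p40 capturing IL-12Rβ1 and p35 then recruiting IL-12Rβ2 within the membrane. An antibody helps mainly with capture, so targeting gains most when capture is what we have weakened. Here p40 is intact, and the good staining suggests that the mutant already reaches cells efficiently, although staining alone does not give an affinity.

In the mouse receptor, IL-12Rβ1 supplies most of the binding, at roughly nanomolar affinity or better. If wild type is half-maximal near 10 pM, our mutant should be near 1 nM, about where IL-12Rβ1 fills anyway. A good anti-PD-1 antibody loads cells at perhaps 0.1 to 0.5 nM, which suggests a gain of two- to tenfold. Once bound, the cytokine still faces the same poor IL-12Rβ2 interface. IL-12Rβ1 already holds it within nanometres of the membrane, so a second tether adds little to that step.

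A large excess of PD-1 could improve on this, because low occupancy would then supply many receptors. That is our best chance of a bigger shift. However, engineered reporters usually overexpress the receptor chains too, which helps the untargeted protein and narrows the gap.

Ligand depletion matters less. Fifty thousand cells with 100,000 PD-1 molecules each in 200 µL amount to about 40 pM of sites, enough to blunt low-picomolar potency but minor at several hundred picomolar. Poor protein quality is unlikely given the expression, staining and lack of aggregates, and the matched fusion accounts for steric effects.

I would expect the anti-PD-1 curve to lie close to the irrelevant fusion's, perhaps a few times to its left, and well to the right of wild type, possibly with a lower plateau. Without PD-1, the two fusions should overlap. These affinities are rough, so I put the risk of missing tenfold at about two in three. We should hold the mouse order until the titration is read, since a short delay costs less than a cohort we may be unable to use.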